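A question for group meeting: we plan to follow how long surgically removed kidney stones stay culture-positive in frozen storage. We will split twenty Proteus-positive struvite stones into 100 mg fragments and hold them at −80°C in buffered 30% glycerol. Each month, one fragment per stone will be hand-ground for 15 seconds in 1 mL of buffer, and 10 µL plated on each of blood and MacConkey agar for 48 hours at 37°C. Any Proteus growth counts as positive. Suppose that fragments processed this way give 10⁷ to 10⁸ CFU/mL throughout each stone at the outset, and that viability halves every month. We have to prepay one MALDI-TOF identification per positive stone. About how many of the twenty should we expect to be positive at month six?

Six halvings reduce viability 64-fold, so your starting range becomes about 1.6 × 10⁵ to 1.6 × 10⁶ CFU/mL at month six. A 10 µL inoculum would then carry roughly 1,600 to 16,000 CFU onto each plate, and you need only one to grow.

Small inocula and brief grinding can miss organisms in stones, so it is worth asking whether that margin is real. Fifteen seconds by hand may leave many bacteria trapped in mineral, but your starting figure comes from fragments processed in exactly this way. Incomplete release and dilution into buffer are already included, and deducting them again would count the loss twice. Patchy colonisation could produce a negative fragment from a positive stone, but you have specified that the range holds throughout each one.

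Survival figures from broth stocks might not transfer to cells inside struvite, where glycerol may penetrate poorly. However, the monthly halving is your premise for these fragments, so I have no grounds for adding a second decay rate. Even an extra tenfold loss on freezing and thawing would leave over a hundred CFU per plate in the weakest sample. Injured cells may grow less well on the bile salts in MacConkey agar, but blood agar provides a nonselective route to recovery. Swarming or confluent growth would spoil a colony count, yet neither hinders your scoring, because any Proteus growth is positive.

The remaining temptation is to let the number of positive stones halve along with the viable count. Positivity only begins to fall when the inoculum contains a few cells, and the weakest stones would not reach an average of one CFU per plate until around month seventeen.

On your assumptions, I am very confident that all twenty will be positive at month six. Prepay twenty identifications for that time point.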